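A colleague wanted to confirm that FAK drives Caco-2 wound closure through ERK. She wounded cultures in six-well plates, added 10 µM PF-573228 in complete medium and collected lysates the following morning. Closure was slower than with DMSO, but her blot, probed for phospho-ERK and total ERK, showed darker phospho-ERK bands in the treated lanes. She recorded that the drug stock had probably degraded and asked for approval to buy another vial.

This blot gives no reason to replace the vial. Working PF-573228 can lower FAK phosphorylation and slow Caco-2 cells while driving phospho-ERK above the DMSO level. The increase can appear in the first hour and still be present at 24 hours. Her conclusion assumes that ERK must follow FAK downward.

She should first probe the remaining lysate for FAK-pY397 and total FAK. A reduced ratio shows inhibition whatever ERK does, and even partial inhibition can accompany an ERK increase.

She should then repeat the assay with harvests at one hour and at the endpoint, each with its own DMSO control. A single morning sample cannot separate a sustained rise from a dip followed by rebound. For both kinases, she should report (phospho/total with drug)/(phospho/total with DMSO), tested two-sided across independent replicates. This repeat matters because the literature is mixed, and FAK inhibitors lower phospho-ERK or leave it alone in some systems.

If the rise holds, seeing it across several doses and after FAK knockdown would support an on-target effect. Until then, she should report it without assigning a mechanism.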